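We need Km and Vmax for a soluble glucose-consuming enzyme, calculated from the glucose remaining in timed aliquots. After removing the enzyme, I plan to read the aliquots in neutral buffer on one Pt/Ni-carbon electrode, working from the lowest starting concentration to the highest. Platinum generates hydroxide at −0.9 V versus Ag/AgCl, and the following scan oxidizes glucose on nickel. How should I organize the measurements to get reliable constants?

Stabilize the electrode first, or lost sensitivity will masquerade as substrate consumption and distort both constants. Follow each voltammogram with −0.2 V for 60 s in the same quiet solution, ahead of the next −0.9 V pulse, which cannot substitute for it. Resist cleaning oxidatively: even 0 to +0.2 V increases the deterioration, plausibly by keeping gluconate attached to oxidized nickel.

Evidence for the exact potential is slim, so tune it using raw currents from repeated high standards, with an uncleaned electrode for comparison. Then calibrate, measure your aliquots and fit the kinetics.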